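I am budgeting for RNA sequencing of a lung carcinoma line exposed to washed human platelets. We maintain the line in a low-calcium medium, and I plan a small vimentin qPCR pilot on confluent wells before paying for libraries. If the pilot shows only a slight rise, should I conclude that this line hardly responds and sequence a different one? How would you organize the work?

The natural first move is to run the pilot in your usual medium and drop the line if little happens. That could undersell it. In confluent TE11A esophageal carcinoma cells in serum-containing DMEM, 2 mM EGTA boosts platelet-induced vimentin mRNA above what ordinary medium gives. That benefit isn't established for your line or medium, so build a test into the pilot.

Please don't copy the 2 mM figure. It approximately balances the 1.8 mM calcium in DMEM, and even there, more than 3 mM leaves TE11A cells with almost no response. In your medium, 2 mM would be an excess. Find your calcium concentration and use an equal molarity of EGTA as a starting point to adjust.

On one plate, set up replicates of medium alone, EGTA alone, platelets alone, and EGTA plus platelets. Use fresh medium and a single platelet batch, added straight after the chelator. Rinse and harvest at 18–20 hours.

If EGTA lifts induction beyond the spread of your replicates and leaves the baseline steady, prepare your sequencing samples with it. Otherwise, leave it out and judge the line in its usual medium.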